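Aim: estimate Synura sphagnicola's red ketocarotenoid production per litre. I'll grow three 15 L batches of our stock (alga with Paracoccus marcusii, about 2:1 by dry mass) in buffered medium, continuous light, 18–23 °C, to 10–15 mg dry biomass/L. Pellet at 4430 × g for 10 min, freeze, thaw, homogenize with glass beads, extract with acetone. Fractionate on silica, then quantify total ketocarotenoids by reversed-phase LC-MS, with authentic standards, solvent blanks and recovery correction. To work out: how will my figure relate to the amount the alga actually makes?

Let's follow what goes into the pellet. A third of the biomass, roughly 3–5 mg/L if the ratio holds, is Paracoccus marcusii. That bacterium is orange because it makes its own ketocarotenoids, of the astaxanthin, adonixanthin and canthaxanthin family. Our spin will collect much of it, and acetone will extract its pigments. LC-MS cannot tell which organism made a molecule, and neither blanks nor recovery correction will help.

Could its share be negligible? At 2:1, we would need the alga to be about five times richer per gram to keep the bacterial share below a tenth. Yet Synura's main carotenoid is fucoxanthin, which we should count separately despite its keto group, and red colour in the alga need not come from carotenoids at all. We have no grounds to assume that enrichment.

So our figure will be the content of the mixed culture and will overstate the alga's production, with much or possibly all of the red ketocarotenoid being bacterial. Before scaling up, we should profile the Paracoccus grown alone, then analyse axenic Synura or cells separated by gentle filtration and washing, checking bacterial carryover by microscopy or qPCR. Only pigment beyond that carryover can be credited to the alga.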